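Cytoplasm holds up to about a millimole of free magnesium per litre, while the buffers used to compare fluorescent calcium sensors often hold none. Magnesium raises the background glow of some sensors much more than others. Leave it out, and two designs can look evenly matched although one would clearly outperform the other inside a cell.

Any tidy assay runs this risk. In clearing away the normal surroundings, the experimenter may also clear away whatever makes a difference visible, and a tie then says little about performance in real use.

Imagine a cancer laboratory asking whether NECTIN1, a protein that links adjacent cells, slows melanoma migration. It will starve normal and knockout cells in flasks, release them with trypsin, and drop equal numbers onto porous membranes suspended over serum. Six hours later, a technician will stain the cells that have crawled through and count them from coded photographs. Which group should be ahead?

The two cell lines are the rival sensors, and what has been cleared away is their attachment to one another. Trypsin breaks the junctions through which NECTIN1 acts, and normal cells can slip through the pores before making new ones. Their count rises towards that of the knockouts. The laboratory should expect something near a draw, and might abandon a real brake on migration.

Magnesium can simply be added to a tube, but junctions take hours to grow, and only between cells that touch. The cells should therefore be seeded densely, at around 120,000 per square centimetre, and starved on the membrane itself for 12 hours with no serum on either side. Once a spare membrane shows the junction marker α-catenin outlining the normal cells, the rest can be moved gently over serum to start the race.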